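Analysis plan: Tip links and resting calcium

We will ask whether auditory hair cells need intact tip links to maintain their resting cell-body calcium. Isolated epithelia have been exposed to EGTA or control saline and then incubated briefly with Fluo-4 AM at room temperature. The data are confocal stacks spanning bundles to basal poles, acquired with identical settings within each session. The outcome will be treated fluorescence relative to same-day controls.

The primary measurement will be mean intensity between the soma's midpoint and a line just inside its basal pole. We will omit the upper soma because its punctate dye, apparently held in organelles, remains fluorescent without transduction despite brief loading. Including it would pull the ratio toward one: a trapped fraction f turns a cytosolic ratio r into f + (1 − f)r.

Before scoring, we will check for saturation, reslice cells lengthwise and plot bundle-to-base profiles in both groups. Should puncta cross the midpoint, the upper boundary will move down under a single rule for all groups. Extremely bright, extruding cells and cells with splayed bundles will be excluded, while dimness alone will not count as damage. Each value will be divided by its session's control mean.

We anticipate a fall of about half, although that expectation rests on one type of preparation. Bundles will be scored separately, and dim bundles above unchanged somata will prompt a search for puncta within the regions. Results will be reported as uncalibrated fluorescence ratios.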